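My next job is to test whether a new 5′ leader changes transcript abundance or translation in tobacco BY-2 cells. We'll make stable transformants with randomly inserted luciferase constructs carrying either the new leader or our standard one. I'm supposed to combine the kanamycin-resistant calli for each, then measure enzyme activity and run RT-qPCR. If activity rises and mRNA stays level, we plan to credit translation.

Level mRNA wouldn't settle this. In Chlamydomonas pools with few expressers, RT-qPCR can overlook transcript differences, which gives me reason to check our tobacco material. Expression frequencies vary by lab, so I'll assay 96 random calli per leader against untransformed cells. If either set is mostly negative, or only activity differs between pools, I'll first try taking RNA from the five most active calli per leader, drawn from equally large screens, retested and mixed equally. I'll record the positive fractions separately and compare mRNA among those strongest expressers before crediting translation.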